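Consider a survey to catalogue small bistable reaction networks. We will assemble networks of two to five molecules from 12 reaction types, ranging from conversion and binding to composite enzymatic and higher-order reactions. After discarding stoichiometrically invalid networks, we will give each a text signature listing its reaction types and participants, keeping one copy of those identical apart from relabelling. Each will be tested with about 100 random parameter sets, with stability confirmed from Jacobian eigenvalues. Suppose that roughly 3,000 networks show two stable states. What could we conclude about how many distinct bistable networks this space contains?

Let's set overcounting beside undercounting. Our signatures remove relabellings, but a composite enzymatic reaction can also be written as binding followed by conversion. Spelling it out uses one of only five molecule slots, so exact duplicates of this kind should be limited. Shared mechanisms are a larger matter: one small switch with a dispensable reaction added, in any of perhaps dozens of ways, produces dozens of hits. Those are different networks, but they contain the same switch.

Now consider what 100 draws can find. If a network is bistable over 3% of the sampled parameter space, we detect it about 95% of the time. At 1% that falls to 63%, and at 0.1% to 10%. Narrow regions are common because switching needs several rates and totals to balance, so we could plausibly miss more networks than we find. Eigenvalues validate hits but say nothing about misses.

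We can conclude that roughly 3,000 networks, distinct as written, are demonstrably bistable. That is a lower bound on such networks, while the number of independent mechanisms among them is probably much smaller. To estimate the total, we should resample a random subset of negatives with about 10,000 draws each. To count mechanisms, we should expand composite reactions and reduce hits to minimal bistable cores.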